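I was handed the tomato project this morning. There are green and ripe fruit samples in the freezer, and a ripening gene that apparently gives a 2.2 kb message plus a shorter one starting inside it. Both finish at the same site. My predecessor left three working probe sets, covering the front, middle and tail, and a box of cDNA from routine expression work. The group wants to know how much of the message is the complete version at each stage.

I need to see all three regions on one molecule, which means catching them in the same PCR droplet. The old cDNA is tempting, but if it was made with hexamers, those regions are already on separate pieces. Oligo(dT) would need validating too. I'll start again from fruit.

Should I reverse transcribe inside the droplets? For two regions on purified synthetic RNA I would try it, since Poisson-corrected one-step can get close to electrophoresis even at 9 kb or so, where conventionally primed cDNA can lose linkage. But I have overlapping cellular messages under 3 kb, so one continuous cDNA made in a tube fits better.

First I'll extract cold, with no vortexing, and aim for an integrity number above 9. If ripe fruit gives more degraded RNA, I could mistake that for a switch to the short form.

Next comes the choice that matters most. I'll use just one gene-specific primer, right after the tail amplicon, with SuperScript IV and about 500 ng of DNase-treated RNA.

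Then I'll dilute serially until under 20% of droplets show anything. Each 20 µL gets 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, primers at 900 nM each and probes at 250 nM each. If two probes share a dye, one goes up to 500 nM. After that I make droplets, seal and cycle.

Taking f as triple positives over all droplets, −ln(1 − f) approximates complete copies per droplet. I'll divide by droplet volume and multiply back the dilutions. If the complete share shrinks as I dilute, I'll suspect accidental sharing.

Can I trust it in tomato? The recipe's support comes from mammalian material, either workflow can make intact RNA seem broken, and labs get conflicting results without knowing why. So I'll begin with full-length DNA, hoping for under about 6% partial patterns, and then compare a synthetic transcript's corrected intact fraction with electrophoresis. If we can knock down the long form, short counts should stay put.

My report must say that molecules missing the primer site are invisible, and that sequence outside the assayed span is unverified.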